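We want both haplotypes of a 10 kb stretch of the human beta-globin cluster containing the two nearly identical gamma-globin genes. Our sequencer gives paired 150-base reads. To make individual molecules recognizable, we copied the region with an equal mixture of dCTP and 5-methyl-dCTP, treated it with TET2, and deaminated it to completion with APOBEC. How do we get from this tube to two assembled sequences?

The procedure follows from what happened to each cytosine. During copying, each position received either C or methyl-C by chance. TET2 protected the methylated bases, and APOBEC turned the others into uracil. Each molecule therefore has a private pattern through which overlapping reads can be joined.

Reading that pattern takes many full-length copies. Base pairing alone suggests that ordinary dNTPs would supply them, yet at 10 kb they may give almost nothing. Supplying 5-methyl-dCTP again, during PCR, can restore efficient amplification. No deamination follows, and methyl-C pairs with G, so the pattern cannot be rewritten by its presence. The benefit itself cannot be derived, since its mechanism is unknown. The evidence is qualitative and limited to one locus, so treat these amounts as starting points.

1. Select a long-range polymerase that reads uracil and incorporates 5-methyl-dCTP. Use primer sites that resist conversion or convert predictably.
2. Combine it with converted DNA in 50 µl of 1× buffer containing about 2 mM total magnesium and 0.3 µM of each primer.
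3. Add **100 µM 5-methyl-dCTP and 100 µM dCTP**, plus 200 µM each of dATP, dGTP and dTTP. Prepare a standard-dNTP control.
4. Heat to 94 °C for two minutes. Cycle through 94 °C for 15 seconds, annealing for 30 seconds, and 65–68 °C for 10–15 minutes.
5. Check both tubes on a gel between cycles 15 and 30, and use the fewest cycles that suffice. If yield is low, adjust the methylated fraction before the extension temperature.
6. Sequence to at least 100-fold coverage per template, counting templates by their distinct patterns. Confirm roughly 40–60% conversion.
7. Assemble, restore the original bases from an unconverted aliquot, and discard molecules that switch haplotype. Combine at least ten templates per haplotype, since each carries about seven substitution errors.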